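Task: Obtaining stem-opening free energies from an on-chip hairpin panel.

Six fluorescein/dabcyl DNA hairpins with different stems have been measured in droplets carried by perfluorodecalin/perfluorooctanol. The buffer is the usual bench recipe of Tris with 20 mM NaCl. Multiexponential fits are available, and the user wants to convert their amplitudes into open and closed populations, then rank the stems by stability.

These amplitudes come from DNA enclosed by an oil interface, where low salt can distort decays that are salt-independent in bulk. Converting them directly risks false free energies. Remeasure with 150 mM NaCl in every aqueous feed, and compare each hairpin's lifetimes and amplitudes with a cuvette sample in identical buffer. This concentration is established for only one hairpin, so keep raising salt in both formats if they disagree. Failing that, try a better-passivating surfactant and recheck. Calculate populations only from matching decays, and report the salt concentration alongside the energies.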